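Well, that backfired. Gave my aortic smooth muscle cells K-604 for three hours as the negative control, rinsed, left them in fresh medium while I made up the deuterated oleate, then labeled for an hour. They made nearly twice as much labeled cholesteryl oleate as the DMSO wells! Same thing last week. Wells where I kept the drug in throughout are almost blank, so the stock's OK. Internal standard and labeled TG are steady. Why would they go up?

You're most likely seeing a rebound after washout. K-604 is a reversible ACAT1 inhibitor, and during those three hours, cholesterol that would have been esterified builds up in the ER membrane around the enzyme. Your rinse and the wait let the drug leave, so the oleate arrived when the enzyme was free and unusually well supplied. Cholesterol is both a substrate and an allosteric activator of ACAT1, which makes a twofold rise quite plausible. The nearly blank continuous wells fit this, and the steady TG and internal standard argue against differences in oleate uptake or recovery.

For your negative control, just keep K-604 in the rinse, any holding medium and the labeling mix. The wells where you left it in already serve that purpose. Make up and warm the oleate-BSA before touching the cells, too, so that there's no variable gap. Shortening the pretreatment is unlikely to prevent the rebound, because cholesterol builds up within minutes.

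If you want to confirm the explanation, treat for three hours, wash, and start 15 to 20 minute pulses at 0, 0.5, 1, 2 and 4 hours. Give each time point identically washed DMSO wells, since fresh medium, especially with serum, can shift esterification by itself. I'd expect labeling to climb as the drug leaves, overshoot, and then settle toward control as the extra cholesterol is used. Don't be put off if total free cholesterol barely changes, because the ER pool is only a small fraction of it.

The less likely alternative is that treatment increased the amount of enzyme. If the rise persists for hours, blot for ACAT1 or assay CHAPS lysates in mixed micelles with saturating cholesterol, which measures enzyme recovery independently of the cell's own supply. A difference caused by cholesterol supply should disappear in that assay, whereas one caused by extra enzyme should remain. Don't boil the blot samples, as ACAT1 aggregates.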